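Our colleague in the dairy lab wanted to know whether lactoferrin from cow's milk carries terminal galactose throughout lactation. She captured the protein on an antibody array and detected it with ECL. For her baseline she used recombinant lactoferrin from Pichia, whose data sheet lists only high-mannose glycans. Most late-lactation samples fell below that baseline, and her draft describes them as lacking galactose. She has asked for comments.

The conclusion is premature, because lacking galactose does not make her baseline negative. ECL, like GSL-1 and EEL, can bind high-mannose yeast protein, and its signal can exceed that of a galactosylated form. Real positives would then look negative. This may not apply to her material, since findings vary between labs, so she should compare it with buffer-only spots. She should then treat milk lactoferrin with β1-4-galactosidase alongside a mock digest, confirming removal and equal capture. Positives must exceed the mean plus three standard deviations of replicate digested wells and lose signal on digestion.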